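When can a tool be trusted to reach all its targets?

A construct that silences several fungal genes in culture may leave some active inside a plant, possibly because the genes regulate one another. Infection proceeds, and the gene family looks unnecessary although it was never fully silenced.

Likewise, antibodies can remove most of a mouse's neutrophils while barely slowing an implant's breakdown. These immune cells then look irrelevant, although the few remaining may supply enough oxidant to do the job. In both cases, assumed coverage hides a contribution.

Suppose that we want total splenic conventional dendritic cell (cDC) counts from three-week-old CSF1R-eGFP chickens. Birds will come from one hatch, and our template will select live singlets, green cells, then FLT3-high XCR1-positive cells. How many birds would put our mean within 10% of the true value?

The template assumes that a label reaches everyone, and members it misses are lost from every replicate. Non-green cDCs correspond to the unsilenced genes and surviving neutrophils, though no shared mechanism is implied. More birds would merely tighten the estimate around a low value.

No sample size will fix this, because about 20% of these cDCs are eGFP-negative or low, despite normal surface CSF1R. First change the template to gate FLT3-high XCR1-positive cells directly from all live singlets, examining eGFP only afterwards. Then run a pilot, and calculate the number of birds from the variation in those complete counts.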